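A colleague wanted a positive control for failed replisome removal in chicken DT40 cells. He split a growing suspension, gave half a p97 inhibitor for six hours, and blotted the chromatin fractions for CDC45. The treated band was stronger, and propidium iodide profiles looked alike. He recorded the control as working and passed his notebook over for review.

Label S-phase cells with EdU before adding the inhibitor, then see whether they gain DNA. Use 10 µM for 20–30 minutes, wash, and sample both flasks at zero, three and six hours. Undivided labelled cells should approach 4N in vehicle. If treated cells fall behind, the stronger band may include stalled forks.

Similar propidium iodide profiles cannot exclude this, because stopping every phase together preserves their proportions. Inhibiting p97 appears to do that in human lines, so check these chicken cells before accepting the control.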